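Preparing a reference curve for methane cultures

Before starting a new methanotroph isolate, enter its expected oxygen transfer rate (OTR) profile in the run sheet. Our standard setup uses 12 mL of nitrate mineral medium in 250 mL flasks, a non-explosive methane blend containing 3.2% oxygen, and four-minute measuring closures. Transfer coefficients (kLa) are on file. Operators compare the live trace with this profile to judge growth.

1. Calculate kLa × C*, using oxygen saturation under the blend for C*. This gives the approximate upper limit.

2. Draw an exponential that eases towards that limit over several hours. The abrupt corner familiar from air would make normal cultures look faulty. Here, falling headspace oxygen erodes the driving force as demand increases.

3. Estimate fractional depletion per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Also watch the sensor for decline across cycles, which this formula omits. Keep the shoulder even if the estimate is small.

4. Judge growth only where ln(OTR) is linear in time, because restriction begins well before the plateau.

5. Vary fill and nitrate separately, since shape alone cannot identify the limitation. Transfer limitation makes larger fills slow earlier and plateau lower, whereas nitrate shortage makes the bend move with nitrate.

6. Update the profile after the first run. Experience covers few conditions, and the isolate's oxygen affinity may also shape the bend.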